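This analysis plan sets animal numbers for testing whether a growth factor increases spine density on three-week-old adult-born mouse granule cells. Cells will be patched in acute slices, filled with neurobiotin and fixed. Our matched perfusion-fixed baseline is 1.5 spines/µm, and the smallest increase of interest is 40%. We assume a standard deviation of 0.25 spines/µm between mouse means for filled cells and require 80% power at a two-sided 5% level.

The customary calculation would use 1.5 × 0.40 = 0.60 spines/µm, but this risks too few mice. Even brightly filled immature cells can show about 45% lower density after slicing and patching. Treatment ratios roughly persist while differences shrink. We will therefore target 0.60 × 0.56 ≈ 0.34 spines/µm. The approximation n = 16 × (0.25/0.34)² gives nine mice per group, rather than three, and we will add one for small-sample error. Because 0.56 is tentative, a pilot will check the filled-to-perfused ratio and variance. Both groups will be prepared identically.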